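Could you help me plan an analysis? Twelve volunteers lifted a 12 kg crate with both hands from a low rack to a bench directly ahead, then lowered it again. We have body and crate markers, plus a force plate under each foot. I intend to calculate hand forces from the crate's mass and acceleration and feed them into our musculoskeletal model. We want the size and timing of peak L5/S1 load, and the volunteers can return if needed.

Bring them back and measure hand forces with six-axis load cells in the handles, synchronised with the plates. Your calculation gives the hands the full weight while the rack or bench still carries some. In the first and last quarters of handling, this tends to inflate spinal peaks by up to about 25% and pull them towards pickup or placement.

Use the crate markers to transform forces, moments and application points into laboratory coordinates. Apply these throughout, leaving out the crate's mass.

For your existing recordings, find pickup and placement from crate height, quarter each handling phase, and extract early and late peaks separately. Then inspect the vertical pelvis residual, the artificial force balancing the model. Its peak and root-mean-square (RMS) should stay below 5% of the peak and RMS net external force, respectively. Watch the peak especially, since averaging hides brief errors, and distrust loads wherever it spikes.

Label unverified peaks provisional. Findings differ between labs, so process the new trials both ways to see how much your setup is affected.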